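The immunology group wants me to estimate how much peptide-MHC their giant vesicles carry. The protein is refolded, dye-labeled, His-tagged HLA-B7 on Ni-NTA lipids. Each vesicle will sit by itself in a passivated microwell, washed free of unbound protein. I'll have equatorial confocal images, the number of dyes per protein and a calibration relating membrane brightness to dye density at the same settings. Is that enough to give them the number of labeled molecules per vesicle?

Membrane brightness tracks the local density of labeled protein. Class I complexes like these accumulate where coated vesicles touch, even without a receptor, so I'd want a ligand-only control if I were interpreting contacts. Here each vesicle has its own well and touches no other membrane, which leaves no contact for protein to collect in.

I'll subtract background, convert mean rim brightness to dye density, divide by dyes per protein and multiply by the surface area, 4πr². I'll report those totals without a self-adhesion control.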